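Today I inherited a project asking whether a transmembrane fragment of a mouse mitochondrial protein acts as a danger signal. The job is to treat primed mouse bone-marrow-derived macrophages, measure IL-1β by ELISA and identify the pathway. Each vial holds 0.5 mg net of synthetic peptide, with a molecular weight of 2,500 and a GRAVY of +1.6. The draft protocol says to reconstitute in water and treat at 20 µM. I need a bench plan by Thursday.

That strongly positive GRAVY makes the solvent my biggest decision. Water could leave microparticles that resist mixing, heating and later addition of a little DMSO. They would make the fragment look weak, and their engulfment could activate NLRP3, imitating the danger signal I am seeking.

I will dissolve one vial directly in neat DMSO at 1 mM. The volume in µL is 1,000,000 × net mg ÷ molecular weight, which gives 200 µL. A second vial goes into water for comparison.

I will make a 100× series in DMSO, dilute each 1:50 in serum-free medium, and add 50 µL to wells containing 50 µL. All conditions need a matching 1% DMSO, and I must confirm tolerance.

The pilot will cover 0.1–10 µM for three hours, measuring IL-1β and LDH. I will choose a dose on the rising part of the curve, since heavy toxicity may reduce IL-1β.

To find particles, I will view working dilutions at 200× beside vehicle and a soluble control peptide. A clear field will not exclude nanoparticles. I will also spin 100 µL of each stock at 100 × g for five minutes, remove the upper 80 µL, and restore the remainder to 100 µL with the same solvent. Then I will assay equal volumes of both fractions and unspun stock. Activity that shifts into the lower fraction is associated with insoluble material.

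For mechanism, I will pretreat with 2 µM MCC950 for an hour, using nigericin as the positive control. Dependence seen only with particles suggests an artefact. Cathepsin B and phagocytosis inhibitors can suppress both responses, so they cannot settle this. Finally, I will immunoblot for mature 17-kDa IL-1β.

The supporting evidence is inhibitor work on one peptide in one human line, and other labs' findings are mixed. I must establish dose and pathway in these mouse cells myself.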